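A detector can be silenced by the company that its target keeps. Take plasma in a mass spectrometer. Its own sodium probably interferes with turning amino acids into ions, so stripping out most of the salt can strengthen some of their signals.

Or take peptides recovered from immune proteins. The customary desalting step loses some, and also passes along detergents and polymers that seem to mask the rest. One interferent is native and the other is left over from handling, but both travel with the sample.

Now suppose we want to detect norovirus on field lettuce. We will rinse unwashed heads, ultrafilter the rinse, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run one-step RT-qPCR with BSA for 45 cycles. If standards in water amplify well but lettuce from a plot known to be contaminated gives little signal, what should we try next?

You might rinse more heads. But soil on the leaves carries humic substances, our counterpart of the sodium, and our columns, like that desalting step, may let interference through. More lettuce could deepen the underestimate.

Before changing the purification, as those chemists do, try changing the reaction. In water concentrates, BSA sometimes achieves almost nothing where T4 gene 32 protein gains five cycles or more. Laboratories report mixed results, and for lettuce this is a hypothesis. So spike norovirus RNA into extract and water, and compare BSA alone with BSA plus 25 ng/µL of the protein. If it helps, the extract's delay should shrink. If more than two cycles remain, dilute or purify further.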